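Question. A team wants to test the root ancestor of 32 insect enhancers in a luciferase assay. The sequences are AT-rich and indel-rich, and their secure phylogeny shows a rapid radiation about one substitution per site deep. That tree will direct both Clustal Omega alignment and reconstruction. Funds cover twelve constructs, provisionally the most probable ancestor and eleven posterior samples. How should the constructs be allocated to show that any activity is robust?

Model answer. All twelve candidates depend on one upstream estimate, trusted because it was made with reliable information. Sampling downstream cannot expose that estimate's errors, and reliable information need not benefit every part of an approximate solution.

The shared estimate is the alignment. In simulated protein families with comparable histories, Clustal Omega and PAGAN give poorer roots when handed the correct guide tree, although most other nodes improve. No cause is established, so transfer to noncoding DNA is uncertain. If it does transfer, all twelve constructs might share a corrupted binding site, and their agreement would be mistaken for robustness.

Before allocating them, simulate DNA on the team's tree with realistic base composition and indel rates. Compare Clustal Omega with and without the supplied guide, PRANK with it, and MAFFT E-INS-i, which is among the best for protein roots. Reconstruct from untrimmed alignments on the secure phylogeny, and rank the pipelines by extra, missing and mismatched bases at the root only.

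Give six constructs to each of the best two aligners: its most probable ancestor and five posterior samples. Call the activity robust only if it holds across both sets.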